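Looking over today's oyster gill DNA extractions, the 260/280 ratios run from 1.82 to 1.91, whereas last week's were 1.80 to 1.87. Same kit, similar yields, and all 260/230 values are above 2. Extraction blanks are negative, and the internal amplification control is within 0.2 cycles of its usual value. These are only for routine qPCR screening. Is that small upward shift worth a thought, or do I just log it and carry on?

Log it and carry on. Both ranges are normal for clean DNA, and a shift of 0.02 to 0.04 is within ordinary variation from blanking, pH or a trace of RNA. Your internal control shows no sign of inhibition and your blanks are clean, which is what matters for qPCR screening.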